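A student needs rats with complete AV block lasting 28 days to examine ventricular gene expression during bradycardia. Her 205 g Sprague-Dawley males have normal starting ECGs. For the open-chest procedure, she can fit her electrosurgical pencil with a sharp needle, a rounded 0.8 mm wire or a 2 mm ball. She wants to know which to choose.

Question 1: Why is the needle a poor choice for this buried target?

Answer: It sticks when energized, and extraction often causes lethal tearing. Lasting block needs no penetration.

Question 2: What should she use, and where?

Answer: She should rest the well-polished 0.8 mm wire on the myocardium between the fat pad and aorta, then coagulate. The ball would usually touch the aorta, causing fatal hemorrhage.

Question 3: Is success assured?

Answer: No. Findings conflict across laboratories, so she should run a pilot and count day-28 block against every rat used.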